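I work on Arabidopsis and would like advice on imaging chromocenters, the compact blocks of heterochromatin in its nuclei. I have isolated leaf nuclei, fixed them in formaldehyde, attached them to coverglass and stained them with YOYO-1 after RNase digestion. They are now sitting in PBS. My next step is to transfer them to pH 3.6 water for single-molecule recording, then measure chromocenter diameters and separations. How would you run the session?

Let the acid form slowly around the nuclei instead of transferring them into it. Close the chamber with newly prepared PBS holding 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, and image three to five hours later, when a duplicate chamber nears pH 3.7.

Fixation does not prevent a sudden pH drop from contracting nuclei, even in water, so your distances could come out short. The slow route preserves shape better and yields more localizations. Human nuclei can lose roughly 40% of their volume, but that is only a tentative guide for plants, so measure yours before and after.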